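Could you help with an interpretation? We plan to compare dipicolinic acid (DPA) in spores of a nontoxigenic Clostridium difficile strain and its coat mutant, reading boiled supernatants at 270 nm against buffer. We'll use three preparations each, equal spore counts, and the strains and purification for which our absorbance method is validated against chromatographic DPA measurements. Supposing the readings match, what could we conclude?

You would be assigning all the absorbance of a crude extract to one compound. That misleads when other substances absorb enough at the same wavelength to pass for it. In spores, it can be serious: mutants almost devoid of DPA can read high even before boiling, so a match with wild type can conceal the defect.

For that to happen, though, absorbance has to part company with actual DPA content. Your validation shows that the two agree for these very strains, purified this way. Chromatography separates DPA from the other absorbers, so they could not have produced that agreement.

Go ahead with the buffer blank. Boil equal numbers of spores, pellet them and read the supernatants. If the values match, report similar DPA content per spore, within the uncertainty of your three preparations.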